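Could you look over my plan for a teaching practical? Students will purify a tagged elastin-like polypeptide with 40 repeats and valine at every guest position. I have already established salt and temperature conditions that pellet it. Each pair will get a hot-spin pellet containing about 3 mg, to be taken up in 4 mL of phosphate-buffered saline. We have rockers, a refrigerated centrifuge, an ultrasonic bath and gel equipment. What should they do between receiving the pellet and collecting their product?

Have them mix it gently in cold buffer and carry out the normal cold spin.

That procedure becomes risky when an ELP is both short and strongly hydrophobic. A leucine construct of around 20 repeats, particularly above about 0.4 mg/mL, may stay aggregated on cooling and sediment with the debris. It needs brief warming and sonication in an iced bath. Your guest residue is valine, which is less hydrophobic, and a 40-repeat valine chain normally redissolves readily at your 0.75 mg/mL. You can leave the ultrasonic bath out of the practical.

Give the students these steps.

1. Put the buffer and collection tubes on ice, and set the centrifuge to 4 °C.
2. Draw off all remaining hot-spin liquid. Leftover salt lowers the transition temperature and can make dissolution harder.
3. Add 4 mL of ice-cold buffer and break up the pellet with a pipette, without making froth.
4. Rock the tube in the cold until the sticky pellet material has gone. Fine insoluble debris may still be visible.
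5. Balance the tubes and centrifuge cold, using your established clarification settings.
6. Move the supernatant into a clean, chilled tube. This is the product.
7. Resuspend the remaining pellet in 4 mL and load equal volumes of both fractions on a gel. Most of the ELP should appear in the supernatant lane.

Reports from different laboratories do not fully agree about which constructs redissolve, so confirm that distribution with one tube during your rehearsal. This will also tell you how much rocking time to allow in the timetable.

For the handout, explain that the separation works because this polypeptide's aggregation is reversible. It returns to solution on cooling, while denatured contaminants remain insoluble and are removed in the pellet.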